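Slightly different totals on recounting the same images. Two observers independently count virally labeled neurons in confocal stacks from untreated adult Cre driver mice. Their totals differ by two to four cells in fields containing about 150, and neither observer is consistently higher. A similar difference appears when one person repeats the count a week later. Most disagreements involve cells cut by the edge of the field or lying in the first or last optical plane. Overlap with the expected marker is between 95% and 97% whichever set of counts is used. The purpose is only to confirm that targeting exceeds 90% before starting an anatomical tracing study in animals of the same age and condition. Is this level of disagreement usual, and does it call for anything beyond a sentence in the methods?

Yes, this is usual, and a sentence in the methods is enough. Two to four cells in 150 is about 1 to 3%, with no observer bias and similar variation within one person. Both sets of counts put overlap comfortably above 90%, so the tracing study can go ahead without a recount.

The methods could read: "Two observers independently counted labeled neurons, with totals differing by approximately 1 to 3% and marker overlap of 95 to 97% for either observer." Add the numbers of animals, fields and cells examined.

For future counts, a shared boundary rule will remove much of the disagreement. Include cells touching the top and right edges, exclude those touching the bottom and left, and exclude those already visible in the first optical plane while keeping those in the last.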